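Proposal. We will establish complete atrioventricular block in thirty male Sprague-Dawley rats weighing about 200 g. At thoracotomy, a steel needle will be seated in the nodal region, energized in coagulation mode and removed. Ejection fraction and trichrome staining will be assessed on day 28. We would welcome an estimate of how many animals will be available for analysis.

Review. Possibly only a handful. The electrode sits within the tissue that it burns, an arrangement in which the two tend to fuse, so that removal tears a hole. As that hole would be in the heart, half or more of the rats could die of hemorrhage, and survivors will not all stay blocked. Some groups fare much better with needles, so the yield must be checked in a pilot.

I recommend piloting surface ablation, which can give persistent block with no needle track. Touch a polished, rounded 0.8 mm wire to the myocardium between the fat pad and aorta, and deliver 20 W for 5 seconds. Specify the diameter, as a 2 mm tip usually injures the aorta fatally. Then size the cohort from day-28 block among all pilot animals, deaths included.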